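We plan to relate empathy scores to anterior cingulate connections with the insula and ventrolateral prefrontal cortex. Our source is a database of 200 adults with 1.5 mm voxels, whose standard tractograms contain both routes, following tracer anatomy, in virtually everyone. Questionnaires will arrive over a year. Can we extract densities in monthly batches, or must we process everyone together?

These are slender pathways passing through larger ones, where tracking often follows the stronger orientation and loses the weaker. In many human datasets, anterior–posterior frontal bundles hide these very routes. Recovering them involves dividing each direction's amplitude by its standard deviation across participants, which would require assembling a cohort first.

That correction is meant for routes that go missing, however, and yours already appear reliably along the right course. Skip the reweighting and work in monthly batches from the standard tractograms. Keep the software version, target masks and density normalization fixed, then fit your model when the last questionnaires are in.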